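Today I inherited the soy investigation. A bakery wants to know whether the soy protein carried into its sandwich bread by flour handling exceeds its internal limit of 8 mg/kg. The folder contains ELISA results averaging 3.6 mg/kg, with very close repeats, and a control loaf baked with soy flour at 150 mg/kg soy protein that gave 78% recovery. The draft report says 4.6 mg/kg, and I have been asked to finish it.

I notice that the control is almost twenty times the limit. The draft assumes that recovery stays constant all the way down, yet for baked egg it can roughly halve at trace levels. I have no such evidence for soy, so I must measure it. Close repeats only tell me that any bias is consistent.

How much room do I have? Dividing 3.6 by 8 gives 45%, and I cannot rule out a recovery below that. The conclusion will have to wait.

I need a blank loaf and loaves near 4, 8, 16 and 40 mg/kg, made from soy-free flour with a weak soy premix added before baking. I will divide the soy protein added by each cooled loaf's weight, then extract each repeatedly beside the samples.

Unless recovery is level, I will interpolate true content between the two loaves reading either side of 3.6, without extrapolating downward. A fresh, independent 8 mg/kg loaf will check the curve, and the bread must read lower by more than the measurement uncertainty to pass.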